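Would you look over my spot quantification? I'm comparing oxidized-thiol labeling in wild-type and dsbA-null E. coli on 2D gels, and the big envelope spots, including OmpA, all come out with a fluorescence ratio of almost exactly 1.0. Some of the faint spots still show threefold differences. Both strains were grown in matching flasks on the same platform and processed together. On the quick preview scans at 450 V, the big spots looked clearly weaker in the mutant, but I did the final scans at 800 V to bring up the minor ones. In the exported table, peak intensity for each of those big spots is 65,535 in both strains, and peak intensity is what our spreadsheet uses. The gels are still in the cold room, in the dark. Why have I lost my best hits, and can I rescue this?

Your big spots saturated the scanner at 800 V. The value 65,535 is the maximum a 16-bit image can hold, so both strains hit the same ceiling and the ratio was forced to 1.0. The faint spots stayed in range, which is why they still differ. The clipped values can't be recovered from those files, but the gels should be fine to rescan.

Do that today, since spots diffuse, especially in unfixed gels. Let the gels reach room temperature, moist and covered, then start at 450 V on the brightest wild-type gel. Adjust until the strongest spot of interest peaks at about 40,000 to 50,000, and scan every gel with identical settings, typically at 100 µm resolution. Check for saturated pixels before putting them away.

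Use the low-voltage scans for the big spots and the 800 V scans for faint spots that are comfortably below saturation in both strains. Always calculate each ratio from scans at the same voltage, because detector gain rises nonlinearly with voltage. A few medium spots that are in range at both settings should give matching ratios, which is a useful check.

Also change the spreadsheet from peak intensity to background-subtracted spot volume, using matched boundaries, since peak height is sensitive to spot shape. Keep the peak column to flag anything above about 60,000. Volumes from saturated spots are still wrong, so this doesn't replace rescanning.

After the rescan, stain for total protein with Coomassie or a spectrally separate fluorescent stain, and divide each spot's thiol signal by its protein signal. Several envelope proteins are less abundant without DsbA, so a weaker spot could mean less protein as well as less oxidation.

If the gels have deteriorated, any saved raw 450 V previews can give provisional ratios for the big spots, and you can rerun leftover labeled sample for final numbers. Given what those previews showed, I'd expect your hits to come back.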